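A test that stops short of the last requirement will count some failures as successes. I have two examples from this week's reading.

Cohesin is a protein ring that encircles DNA, and DNA that stays with it through cold salt washes is scored as loaded. But an unfinished intermediate survives those washes too, inflating the score. A long, warm salt incubation is needed to tell them apart.

In ageing mutant flies that fly badly, nerve branches on the flight muscles often keep their length or grow while their synapses deteriorate. The usual stain shows nerve membrane regardless, so one has to look for synaptic proteins. In both cases, good and bad states give the same reassuring signal.

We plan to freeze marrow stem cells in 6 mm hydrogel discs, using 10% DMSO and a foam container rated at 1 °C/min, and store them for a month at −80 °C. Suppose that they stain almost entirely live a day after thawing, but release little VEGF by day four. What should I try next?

I'd be tempted to clear the freezing step and enrich the culture medium, but that verdict would rest on a partial test. Like the cold wash and the nerve stain, my dye passes both sound and defective cases. I could spend weeks feeding cells already injured.

Freezing damage can escape a day-one stain and surface as low secretion, halted growth and later death. Fast cooling is the probable cause, and one container can cool in a third of the time of another with the same rating. I'll therefore log ours first, in a dummy vial with the real load, about four times. If −10 to −40 °C takes well under 30 minutes, I'll change containers and log again. Then I'll judge pilot discs against unfrozen ones at 24 and 96 hours, by VEGF, dead fraction and total cells.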